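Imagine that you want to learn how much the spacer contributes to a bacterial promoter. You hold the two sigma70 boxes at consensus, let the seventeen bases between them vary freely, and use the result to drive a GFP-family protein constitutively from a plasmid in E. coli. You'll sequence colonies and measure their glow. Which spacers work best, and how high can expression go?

Your instinct will be to compare bright colonies with dim ones. But look at what they have in common. Expect most to carry the extended −10 motif, two bases that chance would give you about one time in sixteen. Both groups are enriched, so your comparison misses it. We know this for mVenus on p15A, and you should check other constructs. It looks like selection during cloning, though nobody knows the cause.

Could you just turn down translation? Don't count on it. A much weaker ribosome binding site doesn't bring out stronger promoters, and that still doesn't prove you've reached the true ceiling.

So make two more libraries. Clone your pool with the boxes left out, and make a version with a poor spacing, say fifteen. Keep DNA amounts and competent cells the same. Count the colonies, sequence some from each, and go along the positions comparing motif frequencies with the controls and chance. If only your seventeen-base promoters are skewed, even with plenty of colonies, call that library selected and report your best value as a lower bound.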